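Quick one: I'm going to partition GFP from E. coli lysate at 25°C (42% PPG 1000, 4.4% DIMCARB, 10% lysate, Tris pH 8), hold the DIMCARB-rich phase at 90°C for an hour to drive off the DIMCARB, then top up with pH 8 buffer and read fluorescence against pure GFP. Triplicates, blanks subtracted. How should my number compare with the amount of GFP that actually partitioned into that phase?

Let's start with what we measure. GFP fluoresces only while its barrel is folded around the chromophore, so our number equals the partitioned amount only if that fold survives every later step. Partitioning at 25°C is comparatively gentle, so the step to examine is the hour at 90°C.

In friendly buffer, common GFP variants lose their fluorescence at roughly 75–85°C. We are going above that for a long time, while DIMCARB splits into carbon dioxide and dimethylamine, exposing the protein to a basic, increasingly concentrated mixture. Evaporation may cool it initially, but we would need most of the GFP to stay folded throughout, and that is unlikely even for a sturdy variant.

Could topping up at pH 8 rescue it? That can reverse simple pH quenching and allow some refolding, but an hour spent unfolded among lysate proteins favours irreversible aggregation. Our pure standard has suffered none of this, and blank subtraction cannot restore lost signal.

So we should expect a severe underestimate, quite possibly a reading near background, even if partitioning was excellent. To measure partitioning, we should dilute an unheated aliquot into pH 8 buffer, check the final pH and read it against GFP standards containing the same amount of blank phase. A known GFP spike taken through the heating will show how much that step costs. If we need to recover fluorescent protein, we can remove the DIMCARB by dialysis or desalting.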